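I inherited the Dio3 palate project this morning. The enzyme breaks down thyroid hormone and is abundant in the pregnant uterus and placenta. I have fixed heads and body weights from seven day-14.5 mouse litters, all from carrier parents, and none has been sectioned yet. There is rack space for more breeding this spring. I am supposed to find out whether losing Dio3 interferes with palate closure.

Ordinarily I would score nulls against wild-type siblings, but that subtracts away anything the whole pregnancy suffers. Those siblings developed inside a carrier, beside mutant placentas, and may themselves be delayed or malformed. If every palate lags, I could wrongly report no phenotype.

So the rack space goes to fresh intercrosses and simultaneous wild-type × wild-type matings, using colony animals of matching age and parity. I'll collect both at day 14.5 and near term, counting dams as my replicates between crosses.

I'll score blind and keep the two kinds of wild type apart. Nulls against wild-type siblings will give me the fetal genotype effect. Those siblings against fetuses of wild-type parents will give me the shared effect, and the two differences sum to the total. Each age gets its own model, with litter as a random effect.

I should also plot closure against weight, since a small fetus may simply be late. The near-term heads will show whether gaps persist. Even if the wild-type groups differ, I won't have proved that thyroid hormone is responsible.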